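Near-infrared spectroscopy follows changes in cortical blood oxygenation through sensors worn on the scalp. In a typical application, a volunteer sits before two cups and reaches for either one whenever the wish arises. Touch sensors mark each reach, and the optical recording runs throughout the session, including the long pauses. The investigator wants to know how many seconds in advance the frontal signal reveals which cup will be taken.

The usual first attempt is to align trials to the reach and find when decoding exceeds chance. However, oxygenation changes slowly, so differences present at the reach remain visible well before it, while similar states that led nowhere are discarded. Accuracy can therefore climb without any forecasting power, over a span set by the signal's relaxation time.

Instead, cut past-only windows at regular times throughout every pause. For several horizons, label each window left, right or nothing according to what follows. On held-out blocks with natural class frequencies, measure the reduction in log loss against a model without the signal, scoring choice and timing separately. Claim prediction only at horizons that show a gain.

Any aligned curve also needs a null model. Simulate the measured dynamics, trigger reaches from choice-associated states through an independent random gate at the observed reach rate, and repeat the aligned decoding. If the ramp reappears, its onset is no evidence of an early decision. Label permutation cannot reveal this, because the selected epochs really differ. These steps rest on simple models and remain unvalidated on recordings.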